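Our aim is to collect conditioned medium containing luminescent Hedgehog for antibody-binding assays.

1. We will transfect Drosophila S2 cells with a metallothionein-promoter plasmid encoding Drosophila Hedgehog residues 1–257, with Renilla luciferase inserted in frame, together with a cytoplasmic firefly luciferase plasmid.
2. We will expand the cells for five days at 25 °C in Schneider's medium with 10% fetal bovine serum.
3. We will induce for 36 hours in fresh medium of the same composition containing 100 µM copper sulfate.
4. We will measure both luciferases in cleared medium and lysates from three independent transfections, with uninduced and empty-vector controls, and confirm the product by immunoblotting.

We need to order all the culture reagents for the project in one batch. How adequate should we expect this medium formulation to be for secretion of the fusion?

The construct ends at residue 257, which largely determines what the medium has to supply. Full-length Drosophila Hedgehog cleaves itself at that position and acquires cholesterol through the action of its C-terminal domain. That form is held tightly in membranes, and its release depends on Dispatched and on carriers such as lipoproteins. If the outline used it, I would wonder whether bovine serum was an adequate substitute for the fly's own carriers. Here the processing domain is absent, so no cholesterol should be attached. The protein can still receive its N-terminal palmitate, but I expect it to leave the cells readily without a special supplement.

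I next consider whether the copper is sufficient. A concentration of 100 µM is below what is often used for maximal induction, and serum and amino acids will bind some of it. Still, the metallothionein promoter responds over a broad range, 36 hours allows product to accumulate, and luciferase detection needs little protein. I see no reason to expect the dose to prevent a useful yield. Changing to fresh medium at induction also removes my concern about nutrients running down during the five days of expansion.

Serum can raise the background glow of the Renilla substrate, but the empty-vector medium will measure that. For the later binding assays, its protein is likely to help by limiting losses to plastic. The other way I could be misled is by mistaking leakage from damaged cells for secretion. Comparing cytoplasmic firefly luciferase in medium and lysate addresses this, and the immunoblot should distinguish intact fusion from free luciferase.

I am fairly confident that Schneider's medium with 10% fetal bovine serum and the stated copper induction will be adequate, although the exact yield will depend on transfection and on how well the fusion folds. I would order the reagents as listed.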